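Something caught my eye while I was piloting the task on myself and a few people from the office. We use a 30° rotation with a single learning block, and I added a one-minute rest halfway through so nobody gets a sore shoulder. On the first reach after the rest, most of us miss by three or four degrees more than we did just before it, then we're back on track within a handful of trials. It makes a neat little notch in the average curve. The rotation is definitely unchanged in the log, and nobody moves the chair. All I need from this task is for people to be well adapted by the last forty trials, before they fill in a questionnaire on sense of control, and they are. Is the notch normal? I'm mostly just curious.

Yes, the notch is normal. Part of what people learn during adaptation fades over tens of seconds, while the rest is much more stable. A one-minute pause lets some of that short-lived part slip away, and a few reaches with feedback restore it. Losing three or four degrees of a 30° rotation is an ordinary amount, and the same thing often shows up after breaks in published learning curves.

Since everyone recovers within a handful of trials and is well adapted for the last forty, it doesn't affect what you need for the questionnaire. Keep the rest where it is and carry on with the study.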